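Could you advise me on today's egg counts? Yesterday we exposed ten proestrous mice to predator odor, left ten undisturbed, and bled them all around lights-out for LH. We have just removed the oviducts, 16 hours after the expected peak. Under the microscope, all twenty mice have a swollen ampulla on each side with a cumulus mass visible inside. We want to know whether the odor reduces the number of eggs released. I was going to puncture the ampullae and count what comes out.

Go ahead with your ampullary counts. They become misleading when a stressed mouse has an unswollen or empty ampulla, because she may have ovulated early and moved her oocytes further down. That situation calls for opening the whole oviduct. Every one of your mice has cumulus masses in both ampullae, just where approximately normal timing puts them, so you have no missing clutch to explain.

1. Have a colleague code the dishes so that you count without knowing the treatment. Keep the tissue covered with buffered saline.
2. Steady each oviduct under the dissecting microscope, puncture the swelling with a fine needle, and ease out the whole mass. Check that none remains caught at the opening.
3. Count the oocytes, focusing through the mass so that overlapping ones are not missed. If they are too crowded, disperse the cumulus briefly with hyaluronidase. Careful counting matters most here, since a few overlooked eggs could resemble a treatment effect.
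4. Record the count for each side and its ampullary location, and note any damage that might have lost oocytes. Add the two sides to give one total per mouse.
5. Compare those totals between groups, and report the difference with a confidence interval. The mouse is the unit for these counts, so do not treat her two oviducts as independent observations.
6. When the LH results arrive, score surges separately. A workable cutoff is the mean plus three standard deviations of proestrous morning LH in your assay. List each animal's surge status beside her ovulation result.

An occasional mouse has ampullary oocytes without a detected surge. If that happens, report both observations and keep her among the animals that ovulated. Once puncture confirms the oocytes, you can state that both groups ovulated at approximately the usual time and let the totals answer your question about egg number.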